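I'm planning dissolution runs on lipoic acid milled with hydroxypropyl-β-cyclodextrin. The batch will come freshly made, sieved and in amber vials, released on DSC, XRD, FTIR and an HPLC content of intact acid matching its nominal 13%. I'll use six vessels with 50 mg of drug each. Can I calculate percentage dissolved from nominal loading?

Your denominator rests on several checks agreeing, which misleads when they all share one flaw. A dye-analysis network, for example, can pass every test on synthetic mixtures built like its training data, yet misread real ones.

The trap requires that no check be able to see the fault. Milling can deplete lipoic acid by about 40% while DSC, XRD and FTIR all resemble successful complexation, so complete dissolution looks like a 60% plateau. Your release criteria, though, include a direct measurement of intact acid, which a depleted batch would fail.

Nominal loading is therefore adequate. Weigh about 385 mg per vessel, divide the dissolved mass by 50 mg, and average the six curves as usual.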